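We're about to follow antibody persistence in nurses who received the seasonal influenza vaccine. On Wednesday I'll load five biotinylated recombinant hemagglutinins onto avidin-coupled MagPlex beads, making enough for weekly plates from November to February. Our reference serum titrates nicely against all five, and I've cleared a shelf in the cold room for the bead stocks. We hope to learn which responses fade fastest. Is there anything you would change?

Use the −80°C freezer. During months in the cold room, avidin-bound antigens can gain or lose signal independently, distorting your ranking even after plate-wide normalization. As soon as blocking ends, dispense each region in normal storage buffer into single-plate tubes of 60,000 beads and freeze them in darkness. Such beads tolerate one thaw, so use each tube once. On Thursday, confirm that thawed beads match a refrigerated set across triplicate serum dilutions. The six-month frozen lifetime rests on limited experience, so follow every antigen with freshly thawed reference serum on each plate.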